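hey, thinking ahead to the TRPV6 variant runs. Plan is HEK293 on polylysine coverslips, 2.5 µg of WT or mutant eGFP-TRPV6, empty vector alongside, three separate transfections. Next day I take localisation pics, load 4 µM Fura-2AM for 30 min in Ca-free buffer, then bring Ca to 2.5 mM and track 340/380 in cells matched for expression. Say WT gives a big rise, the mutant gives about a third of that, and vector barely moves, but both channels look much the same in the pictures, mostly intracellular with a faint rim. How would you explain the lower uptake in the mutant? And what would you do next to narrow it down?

I'd read that as a partial loss of function: either fewer mutant channels reach the surface, or those that arrive pass less calcium. I'd do surface biotinylation next.

Your pictures can't separate those explanations. With most of the fluorescence inside the cell and ER lying just under the membrane, a threefold drop in surface channels could hide in that faint rim. The eGFP could affect absolute uptake, but both constructs carry it and tagged WT clearly works, so it's an unlikely explanation for the gap. Matched expression and the flat vector trace also point to the mutation.

Label intact cells in the cold with sulfo-NHS-SS-biotin, pull down with streptavidin and blot for GFP, comparing surface to total, with a cytosolic protein to check for leaky cells. If the mutant's surface fraction is about a third of WT, trafficking or surface stability explains the result. If it's normal, move to patch clamp and compare current density, calcium selectivity and calcium-dependent inactivation to look for a permeation or gating defect.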